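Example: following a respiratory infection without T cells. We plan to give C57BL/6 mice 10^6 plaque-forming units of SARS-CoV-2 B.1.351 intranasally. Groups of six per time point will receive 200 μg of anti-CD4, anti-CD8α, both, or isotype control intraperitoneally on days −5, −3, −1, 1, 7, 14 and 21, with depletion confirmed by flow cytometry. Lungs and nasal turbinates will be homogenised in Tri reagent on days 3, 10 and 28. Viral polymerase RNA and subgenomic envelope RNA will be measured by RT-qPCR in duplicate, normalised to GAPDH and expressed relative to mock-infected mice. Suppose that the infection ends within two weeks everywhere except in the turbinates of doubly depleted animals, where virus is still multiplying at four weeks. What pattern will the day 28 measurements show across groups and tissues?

The main thing to weigh is that RT-qPCR detects RNA whether or not it belongs to multiplying virus. Polymerase RNA can linger after an infection ends, and subgenomic envelope RNA, although made only during replication, can also outlast it. For remnants to blur your comparison, however, they would have to remain about as abundant after two or more weeks of decay and epithelial turnover as RNA that is being continually replenished. That is unlikely. Since your premise is that the doubly depleted turbinates still support replication, remnants mainly affect how clean the other samples look.

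The normalisation also deserves a thought. Mock-infected mice have no viral template, so fold change over mock depends on background or on the Ct assigned to undetected wells. This can make trace RNA look impressive, but it shifts all groups within a tissue together and does not change their order. Inflammation could move GAPDH by perhaps a cycle or two, which is small beside the likely gap between ongoing and resolved infection.

At day 28, expect the turbinates of doubly depleted mice to stand out, with clearly raised polymerase RNA and detectable subgenomic envelope RNA. As a rough estimate, they should lie orders of magnitude above the other groups, although your premise does not fix the size. Turbinates from the isotype, anti-CD4 and anti-CD8α groups should show low or undetectable polymerase RNA, with subgenomic RNA at or near the detection limit. A singly depleted group may retain slightly more if it cleared later. Lungs should be at or near baseline in all four groups, including the doubly depleted mice, again allowing for traces of genomic RNA. This pattern would indicate that either T cell subset suffices for nasal clearance, while the lung can clear the infection with both depleted.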